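A hasty reader, seeing JNJ303 lengthen the action potential of a zebrafish heart, would conclude that IKs, the potassium current it blocks in mammals, matters greatly there. But the fish channel is scarcely sensitive to it, and the lengthening probably comes from a target that nobody has identified.

That reader would stumble over DAPT too. It is used to inhibit Notch signalling, yet in blood vessel cells it can also dampen stimulated calcium entry, by an unknown route. Responses lost for want of calcium are then charged to Notch. With both drugs, the measurement cannot tell the advertised action from the other one. I mention them because of your plan.

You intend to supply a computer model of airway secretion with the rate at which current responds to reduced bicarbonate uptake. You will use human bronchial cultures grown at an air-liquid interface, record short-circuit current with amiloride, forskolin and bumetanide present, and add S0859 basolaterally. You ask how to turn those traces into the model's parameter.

Your current is as undiscriminating as that action potential, and your model would inherit whatever else S0859 does. The two examples can't tell you the direction, which you simply have to know: S0859 first nudges current upwards, briefly, even with CFTR blocked. CaCCinh-A01 inhibits this, so calcium-activated chloride channels are the likely carriers. Left in, it would make your modelled cells respond with a delay that bicarbonate transport may not have.

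Give matched inserts amiloride, CFTRinh-172, forskolin, bumetanide and then S0859, and see how long the rise lasts. The simplest course is to fit an exponential only beyond that time. You could instead find the lowest apical CaCCinh-A01 dose that suppresses it, abandoning the blocker if CFTR current suffers. Subtract the baseline-corrected blocked trace only if it returns to baseline, as S0859 lowers current without CFTR in some preparations. None of these is validated for kinetics, so check that two methods agree, and enter the time constant as an apparent one that includes drug access.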